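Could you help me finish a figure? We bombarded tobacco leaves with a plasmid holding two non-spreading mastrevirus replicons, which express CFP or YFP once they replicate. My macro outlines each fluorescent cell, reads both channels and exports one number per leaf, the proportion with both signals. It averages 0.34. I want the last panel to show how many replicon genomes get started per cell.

The same proportion of doubles can come from a few evenly shared founders or from many dominated by one colour. Linking replicons equalises their arrival, yet founding can remain lopsided, so assuming 50:50 could halve your answer.

Have the macro export three counts per leaf: cyan-only (C), yellow-only (Y) and both (B). With independent Poisson founders, the cyan mean is ln(1 + B/Y) and the yellow mean is ln(1 + B/C). Plot their sum as mean founders per cell, with each colour's share of that sum beside it.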